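Dear student,

In mice whose microglia develop without the actin regulator Arp2/3, some of these brain immune cells lose much of their CD11b, the surface protein used to select them. Nobody knows why. Routine selection risks discarding the most altered cells, and any label defined in normal tissue could fail in a similar way.

That brings me to your plan.

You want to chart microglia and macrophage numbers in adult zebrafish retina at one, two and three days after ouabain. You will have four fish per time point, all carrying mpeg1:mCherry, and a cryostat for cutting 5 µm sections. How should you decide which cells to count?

You will be identifying cells just as their state changes, which is when familiar markers can lapse. Choosing red cells would be your version of selecting on CD11b, and would understate the accumulation.

The mice can only raise that suspicion, but in your system the gap is known. Although mpeg1:mCherry labels essentially every leukocyte in control retina, many apparent macrophages lack it on all three days. Stain for L-plastin, a general leukocyte protein, and count each intact nucleus it encloses, ignoring reporter status and engulfed nuclei. At every time point, use neighbouring sections to check that Mpx-positive neutrophils are scarce and that H&E shows mainly irregular, vacuolated macrophages.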